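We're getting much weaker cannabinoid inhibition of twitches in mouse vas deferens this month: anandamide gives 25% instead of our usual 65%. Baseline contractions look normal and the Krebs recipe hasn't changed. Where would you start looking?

I'd suspect the anandamide stock first, since it oxidizes with storage and repeated opening. Compare a fresh vial with the old one on paired vasa, then test a stable agonist such as CP55,940 at 10 to 30 nM.

If fresh anandamide works, store single-use ethanol aliquots under inert gas at -80 °C. If only CP55,940 works, suspect hydrolysis or adsorption. Pretreat with 100 nM URB597 for 30 minutes to block FAAH, replace any PMSF you use, and make dilutions in glass just before dosing. If that fails, an efficacious agonist like CP55,940 may be masking reduced CB1 function. That's uncertain in vas, so check whether the partial agonist THC is also weak.

If THC or CP55,940 is weak too, check whether stimulation has been turned up, because stronger trains reduce presynaptic inhibition. Then look for antagonist carryover, especially rimonabant or AM251, cleaning the baths with ethanol and replacing the tubing. Failing that, check for changes in mouse strain, age or supplier.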